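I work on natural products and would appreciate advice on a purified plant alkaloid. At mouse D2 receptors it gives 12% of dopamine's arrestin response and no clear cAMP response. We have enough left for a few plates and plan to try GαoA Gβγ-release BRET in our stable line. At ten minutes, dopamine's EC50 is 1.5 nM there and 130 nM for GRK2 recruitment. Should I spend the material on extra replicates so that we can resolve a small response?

Dopamine is nearly ninety times more potent in your GαoA assay, which points to a large receptor reserve. Even weak activation should saturate that sensor, so expect the alkaloid to reach 95-100% of dopamine's maximum despite the cAMP result. Ordinary replication should suffice.

First, run a GαoA dilution series up to about 10 µM and fit it with the maximum free. Keep the high concentrations, because a weak agonist usually gains less potency than dopamine does.

Include dopamine and aripiprazole. Reports from different labs disagree, so your mouse receptor line needs its own check. If aripiprazole, a weak partial agonist, also reaches full height, these plateaus cannot rank efficacy.

Spend the remaining alkaloid on Gαi1 and arrestin curves, read at ten minutes with GRK2 controlled. Use those less amplified responses to describe its efficacy.

Finally, fit each pathway to the operational model and subtract dopamine's transduction coefficient, log(τ/KA), from the alkaloid's. Report bias only if the normalised values differ significantly between pathways, and check whether it holds for both G proteins.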